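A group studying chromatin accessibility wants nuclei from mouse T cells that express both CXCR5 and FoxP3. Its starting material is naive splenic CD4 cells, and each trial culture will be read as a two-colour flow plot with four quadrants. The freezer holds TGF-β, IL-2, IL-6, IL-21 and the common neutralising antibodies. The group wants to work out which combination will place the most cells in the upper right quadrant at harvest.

A cell reaches that quadrant only by gaining CXCR5 while keeping FoxP3.

TGF-β, present from activation, induces both, so no separate CXCR5 inducer is required. Activated cells also secrete IL-2. Raising that level represses CXCR5, and neutralising it weakens FoxP3, so it should stay untouched. IL-6 with IL-21 strips away newly induced FoxP3, although Tregs from immunised mice resist this.

What remains is the recipe: activate on anti-CD3/CD28 with TGF-β, anti-IFN-γ and anti-IL-4, and harvest that same culture after 3.5 days. Anticipate some 40% or more, a single-laboratory estimate worth confirming by intracellular staining.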